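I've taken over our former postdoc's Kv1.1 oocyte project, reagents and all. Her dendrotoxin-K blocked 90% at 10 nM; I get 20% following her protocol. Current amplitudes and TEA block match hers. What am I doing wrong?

My best bet is that her toxin has lost potency. Matching currents and TEA block argue against a channel problem, and dissolved dendrotoxin may weaken within weeks even when properly frozen, so check when she made it up. Repeated thawing or prolonged dilute storage could add to the loss.

Reconstitute a fresh vial at 10 to 100 µM and freeze dated, single-use aliquots in low-binding tubes. Shelf life is uncertain, so recheck block if you use them beyond about four weeks. Dilute on the day into saline with 0.1% BSA, since adsorption to tubes and perfusion lines is the other likely loss. She may have added carrier without writing it down.

Compare old and new toxin at 10 nM, both with BSA, allowing block to plateau. If only the new works, discard the old. If both work, it was adsorption. If neither does, apply toxin directly to the chamber to test delivery, then sequence the construct and make fresh cRNA.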